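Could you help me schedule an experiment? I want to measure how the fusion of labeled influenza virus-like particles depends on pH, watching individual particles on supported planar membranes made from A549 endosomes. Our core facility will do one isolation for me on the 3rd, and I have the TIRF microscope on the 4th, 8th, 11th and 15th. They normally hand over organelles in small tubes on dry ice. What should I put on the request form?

A planar membrane made from thawed endosomes may bind particles perfectly well while having lost its ability to fuse with them. In your experiment, that would look as though no pH were low enough. The most important line on the form is therefore "Keep at 4 °C, do not freeze, and do not pack on dry ice."

1. Confirm this with the person doing the isolation, since no later control can restore the material.
2. Make membranes from the refrigerated stock for each booking. All your dates fall inside the two-week working window.
3. On the 4th, check that the membrane is smooth and record the fraction of docked particles that fuse at a pH known to trigger them.
4. Repeat both checks at every visit, and express each pH result relative to that day's reference.
5. Allow for about a quarter less fusion by the end, which means imaging about a third more particles.

This guidance comes from Lassa pseudovirions and is unconfirmed for influenza. If your reference falls much further, request another isolation.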